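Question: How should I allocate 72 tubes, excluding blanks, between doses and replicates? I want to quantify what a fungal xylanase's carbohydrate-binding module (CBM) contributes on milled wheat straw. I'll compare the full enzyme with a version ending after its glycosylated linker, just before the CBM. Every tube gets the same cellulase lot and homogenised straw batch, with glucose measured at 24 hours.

Best answer: Batch variation is the usual concern, but your single lots take care of it.

What replication can't fix is a control made by partial removal, since a half-dismantled region can obstruct an otherwise capable remainder. Mutating one site can silence a gene enhancer that still works with the whole neighbourhood deleted, possibly because a damaged protein complex disables the rest.

Your control keeps the linker, which can make it poorer on biomass than the bare catalytic domain. You could get a precise overestimate of the CBM's value. Evidence across labs is mixed, so spend some tubes checking.

Add a linker-free construct from the same host, ending a few residues past the last catalytic helix to protect stability. Run three proteins at eight molar doses in triplicate, spanning at least a hundredfold and crowding the low end. Compare doses at equal glucose release. If the linker-bearing truncation needs clearly more than the bare domain, show both, but headline bare domain versus full length.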